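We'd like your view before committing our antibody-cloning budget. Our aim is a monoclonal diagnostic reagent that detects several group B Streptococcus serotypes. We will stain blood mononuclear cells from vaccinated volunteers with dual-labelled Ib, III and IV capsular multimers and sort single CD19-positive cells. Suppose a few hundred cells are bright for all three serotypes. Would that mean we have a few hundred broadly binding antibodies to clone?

No, because a bright cell hasn't necessarily captured the probe with its antibody. Human B cells binding multiple serotypes are an expected feature of these sialylated multimers, even in a clean lineage gate with dual labels. Part of the binding comes from Siglecs, notably Siglec-9, and cloning the immunoglobulin genes won't transfer that to your reagent.

Before sorting, Fc-block and surface-stain one volunteer's cells and make three aliquots. Add buffer to the first, 10 µg/mL isotype control to the second and 10 µg/mL anti-Siglec-9 to the third. Follow with 2.5 µg/mL multimers for 30 minutes on ice. Loss of triple binders only in the third points to Siglec-9, whereas similar loss with isotype suggests a non-specific antibody effect. Also compare cells carrying just one serotype's two dyes. Only these belong in your serotype-specific counts, which blocking may leave unchanged.

Triple binders surviving the block could recognise a common epitope, but could also reflect a contaminant or another receptor. Sort from blocked cells, keep those survivors separate, and test a small batch of their recombinant antibodies against each capsule before funding the rest.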